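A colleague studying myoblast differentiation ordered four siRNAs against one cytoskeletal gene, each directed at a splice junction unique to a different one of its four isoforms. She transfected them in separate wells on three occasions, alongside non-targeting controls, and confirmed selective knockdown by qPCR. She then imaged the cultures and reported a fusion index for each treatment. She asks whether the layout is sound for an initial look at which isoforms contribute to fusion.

**Review**

The layout is sound. I did consider whether four wells for one gene were necessary. When the reagents share a target and their results will only be averaged into a gene ranking, a pool run in duplicate can serve as well and free wells for additional sequences. That finding has not held in every lab, and it should be checked by scoring some genes both ways against independent reagents.

Here, however, each siRNA removes a different isoform. The four wells answer four biological questions, and nothing is being averaged across them. Combining the reagents would deplete all the isoforms together and conceal which one matters.

She should proceed with her analysis, comparing each treatment with its same-day control, treating the three transfections as the replicates, and allowing for the four comparisons. As usual, a phenotype resting on one sequence is provisional however well it repeats. She can confirm a promising isoform with a second selective siRNA, if its sequence permits one, or by rescue with an siRNA-resistant construct.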